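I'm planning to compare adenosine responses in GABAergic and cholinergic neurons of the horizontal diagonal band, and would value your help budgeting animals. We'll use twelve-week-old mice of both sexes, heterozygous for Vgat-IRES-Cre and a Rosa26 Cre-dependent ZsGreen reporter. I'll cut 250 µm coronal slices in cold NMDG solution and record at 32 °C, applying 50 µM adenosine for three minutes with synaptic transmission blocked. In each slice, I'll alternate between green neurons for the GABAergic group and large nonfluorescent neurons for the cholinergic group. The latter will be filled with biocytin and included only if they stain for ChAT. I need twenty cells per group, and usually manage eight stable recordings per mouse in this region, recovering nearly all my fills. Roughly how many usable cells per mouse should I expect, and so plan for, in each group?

Eight recordings split evenly give four attempts per group, so five mice would suffice if every cell qualified. Your usual rate already allows for failed recordings in this region, and you lose few fills. The budget therefore depends on how often a large nonfluorescent neuron will stain for ChAT.

Large cholinergic neurons are plentiful in the horizontal diagonal band, but would they be dark in these mice? Basal forebrain cholinergic neurons commonly express the machinery for releasing GABA, including VGAT. Your reporter also needs only one recombination event. Even weak or transient Cre expression at any time up to twelve weeks switches ZsGreen on permanently, with brightness independent of current VGAT levels. Heterozygosity is no protection, since one copy of each allele is enough. I would expect most of the cholinergic neurons, possibly nearly all, to be green, though results with such crosses are mixed across labs.

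Choosing dark cells would then steer you away from the neurons you want and towards others, including glutamatergic ones. The ChAT stain would correctly reject them, but only after you had spent the recordings. If one in ten qualified, for illustration, twenty cells would take fifty mice. Meanwhile, cholinergic neurons would enter your unstained green group, particularly if you favour large cell bodies, and could blur any difference in adenosine responses.

As designed, then, expect close to zero usable cholinergic cells per mouse, and four green cells of which perhaps three are noncholinergic, without a stain to tell you which. I am confident about the direction of this problem, though less sure of the exact overlap. Before ordering animals, stain sections from one of your mice for ChAT and count how many positive cells are green.

Unless that reveals a substantial dark population, record the cholinergic group from ChAT-IRES-Cre reporter mice on a matched background. Keep the Vgat mice for the GABAergic group, but fill those cells too and exclude any that are ChAT-positive. With all eight recordings serving one group, budget provisionally for six usable cells per mouse, or four mice per line, two of each sex.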